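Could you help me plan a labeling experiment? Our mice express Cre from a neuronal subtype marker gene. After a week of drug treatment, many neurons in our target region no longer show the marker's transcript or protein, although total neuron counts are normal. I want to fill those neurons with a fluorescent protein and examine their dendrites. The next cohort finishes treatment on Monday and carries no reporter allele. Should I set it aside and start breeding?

Keep the cohort. Neurons that recently lost the marker may still hold enough Cre protein to recombine a virus, which marker staining cannot reveal. At your intended injection age, stain a few treated and control brains for Cre with marker protein, and separately with marker transcript. For each mouse, divide Cre-positive, marker-negative cells by all Cre-positive cells. If treatment raises this fraction while total Cre counts hold steady, promptly inject a fast Cre-dependent vector, such as herpes simplex, and collect about three days later. If Cre has disappeared, inject earlier or breed the reporter.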